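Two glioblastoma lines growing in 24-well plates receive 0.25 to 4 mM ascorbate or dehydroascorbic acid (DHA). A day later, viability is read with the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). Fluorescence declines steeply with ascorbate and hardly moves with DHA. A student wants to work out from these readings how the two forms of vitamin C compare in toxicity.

The usual approach equates relative fluorescence with relative cell number, which assumes something unmeasured. Blank-corrected fluorescence is proportional to cell number N times esterase activity per cell a. Relative to untreated wells, therefore, F/F₀ = (N/N₀) × (a/a₀).

Half as many cells, each twice as active, would look unaffected. That explanation is unproven, but MUH can miss DHA deficits approaching this size, even while detecting ascorbate's toxicity.

The flat curve thus needs an independent estimate of N. After reading MUH, fix the same wells, stain protein with sulforhodamine B, and count parallel wells. If both fall, conclude from them.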